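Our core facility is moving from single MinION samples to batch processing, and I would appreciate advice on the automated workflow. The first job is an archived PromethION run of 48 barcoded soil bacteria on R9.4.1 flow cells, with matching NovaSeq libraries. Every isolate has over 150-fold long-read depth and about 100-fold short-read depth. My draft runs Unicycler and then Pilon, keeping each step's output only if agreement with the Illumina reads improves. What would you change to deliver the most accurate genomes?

Move your acceptance test to the very end. As written, it would reject a step you should add, because that step makes a genome worse before it gets better. The PromethION uses the same pore chemistry here as an R9.4.1 MinION, so the same reasoning applies.

For each barcode, follow Unicycler with a single medaka round, choosing the PromethION model for your basecaller version and mode. Then replace Pilon with four NextPolish rounds.

Errors typically climb from tens to thousands after medaka, then fall to a handful. Leave it out and you can expect dozens to remain. The likely reason is that long reads mend repeats where short reads are ambiguous, while introducing mostly homopolymer slips that short reads handle well. Pilon can miss enough of those slips to make medaka a net loss.

Block delivery if NextPolish fails, and flag samples with thin or uneven NovaSeq coverage. Rankings vary between datasets, so run several isolates with and without medaka and check conflicting bases against both read sets before fixing the workflow.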